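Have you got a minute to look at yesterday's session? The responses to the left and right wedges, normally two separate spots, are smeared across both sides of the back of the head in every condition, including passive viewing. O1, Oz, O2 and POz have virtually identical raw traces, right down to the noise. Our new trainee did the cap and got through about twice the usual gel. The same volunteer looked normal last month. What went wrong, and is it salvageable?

This is almost certainly gel bridging. Excess gel has joined the occipital electrodes into one large electrode, which explains the identical noise and the smearing even in passive viewing. Impedances would have looked excellent.

To confirm it, subtract neighbouring raw channels, such as O1 minus O2, before any interpolation. Bridged pairs give an almost flat line compared with last month's recording. Then map the extent across the cap with eBridge in EEGLAB or compute_bridged_electrodes in MNE.

A noisy reference can also make traces look alike, but it affects every channel and cancels in that subtraction. If normal differences remain, re-reference and replot.

What you can save depends on the question:

- For left versus right topography, lateralisation or source analysis, exclude the session. Neither ICA nor a Laplacian will restore the lost spatial differences.
- If the wedges had different tag frequencies or appeared separately, you can still measure each response from the bridged cluster. Within-session comparisons may be usable, but flag them and don't compare absolute amplitudes with last month's.
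- Interpolation is reasonable for an isolated pair, but this bridge crosses the midline and covers the very peaks you need.

I'd rebook the volunteer, with clean, dry hair. Have the trainee part the hair down to the scalp, start with a small amount of gel, and wait a few minutes before topping up. If impedance stays high, they should gently rub the scalp with the blunt tip before adding more. Chasing impedance with gel is a common beginner's mistake. Check the cap fit too, since a loose pocket at the back invites overfilling, and avoid sliding the cap once it is gelled.

Before starting the task, run the bridge check on a minute of resting data, then show each wedge briefly to confirm two separate spots. You can sometimes clear a small bridge with a cotton swab, but one this size means washing, drying and recapping.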